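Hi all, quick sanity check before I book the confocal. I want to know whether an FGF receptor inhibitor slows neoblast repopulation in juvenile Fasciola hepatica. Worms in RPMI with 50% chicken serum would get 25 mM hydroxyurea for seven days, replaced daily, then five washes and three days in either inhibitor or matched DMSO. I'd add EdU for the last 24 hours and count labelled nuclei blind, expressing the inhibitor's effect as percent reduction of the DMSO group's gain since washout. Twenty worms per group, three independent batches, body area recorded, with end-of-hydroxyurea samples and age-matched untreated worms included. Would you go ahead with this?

Seven days in 25 mM hydroxyurea can leave a neoblast in several states. It may be stalled and ready to resume, permanently arrested, differentiated or dead. Repopulation needs enough of the first kind to survive and expand within three days, and nothing in your description establishes that they do. Daily replacement keeps the pressure on, and prolonged replication arrest can collapse forks irreversibly. Worms could look healthy throughout while losing the cells you need.

After washout, lingering drug worries me little, since hydroxyurea is small and water soluble and you wash five times. Serum might bind some inhibitor, but that would affect the potency you can claim without undermining the comparison. Matched DMSO covers the solvent, blind counting covers scoring bias, and body area lets you allow for smaller worms.

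The surviving cells must then enter S phase between 48 and 72 hours after washout to appear in your count. If few do, the DMSO group will sit near the end-of-hydroxyurea baseline, and that small difference becomes your denominator. The percentage would swing wildly with noise, and even an effective inhibitor would have nothing to suppress. Three batches would simply repeat the problem. Your untreated worms and baseline samples would diagnose it, but only after the full experiment and confocal time were spent.

Even a good rebound needs careful reading. Hydroxyurea itself suppresses EdU incorporation, so a low baseline does not prove that neoblasts were lost, and the gain could include stalled cells restarting. What you would measure directly is recovery of DNA synthesis.

Before making the main booking, I would run one small batch without inhibitor, comparing EdU counts at the end of hydroxyurea, after three days of DMSO recovery, and in untreated worms. If the rebound is large relative to the scatter between worms, go ahead unchanged and report the effect as reduced proliferative recovery. If it is weak or absent, shorten or lower the hydroxyurea exposure until controls recover clearly, and use that regimen for the inhibitor comparison.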